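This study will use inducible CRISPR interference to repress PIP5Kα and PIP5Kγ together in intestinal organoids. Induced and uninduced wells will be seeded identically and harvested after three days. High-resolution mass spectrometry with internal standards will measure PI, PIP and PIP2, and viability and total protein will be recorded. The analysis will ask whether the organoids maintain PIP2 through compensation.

We will first compare standard-corrected PI between groups, checking input against protein. Dual knockdown can lower PI despite normal viability, hiding PIP2 loss in PIP2/PI and inflating PIP/PI. Whether organoids do this is unknown. We will use these ratios only if PI's confidence interval excludes a shift that would alter our conclusion. Otherwise, we will normalize to protein, requiring about 16 × (control coefficient of variation / fractional change)² replicates per group. If precision is inadequate, we will declare the outcome undetermined, claim no compensation, and titrate pan-PIP5K inhibitors for 30 minutes, rechecking PI.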